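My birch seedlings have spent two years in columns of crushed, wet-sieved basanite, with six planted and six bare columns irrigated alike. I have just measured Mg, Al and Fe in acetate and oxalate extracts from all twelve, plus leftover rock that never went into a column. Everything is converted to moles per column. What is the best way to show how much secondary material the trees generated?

Subtract the bare-column mean from the planted mean, and report that, with its uncertainty, as the trees' relative effect on extractability. Both groups were leached equally long.

Do not use the leftover rock as zero. Even after washing, freshly crushed rock can yield more than weathered rock, probably because leaching removes reactive fines and surfaces. That subtraction can go negative despite real precipitation.

List initial and final values side by side as acetate-extractable and oxalate-extractable pools. Calling them secondary material requires independent evidence, such as precipitates seen on the grains.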